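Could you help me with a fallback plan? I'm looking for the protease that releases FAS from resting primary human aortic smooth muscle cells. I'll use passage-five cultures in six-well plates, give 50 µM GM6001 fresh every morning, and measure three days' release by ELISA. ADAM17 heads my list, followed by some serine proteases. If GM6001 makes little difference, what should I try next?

Most people would blame drug left too long in the incubator, but you will already be replacing it daily. My concern is that you would be judging an enzyme's role over days with a compound whose reputation comes from short bursts of induced activity. When such a compound fails, the enzyme may be irrelevant, or the treatment may have missed its contribution, and the readout cannot tell you which.

Moving on to serine proteases could thus mean walking past the answer. In your cell type, basal FAS release depends substantially on ADAM17, yet high daily doses of GM6001 or BB-94 reduce it only weakly. Nobody knows why.

So try stable ADAM17 knockdown next, and plan on it whatever the drug does. Transduce with two independent lentiviral shRNAs and a non-targeting control. Wait 48 hours, select in puromycin for 48, and allow another 48 for recovery. Then collect for 72 hours, blotting for ADAM17 at both ends. Alongside, overexpress TIMP-1, TIMP-2 and TIMP-3 separately, with a caspase-3 check for cell death. Only TIMP-3 should inhibit if ADAM17 is responsible. Keep ADAM17 on your list if both hairpins reduce release.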